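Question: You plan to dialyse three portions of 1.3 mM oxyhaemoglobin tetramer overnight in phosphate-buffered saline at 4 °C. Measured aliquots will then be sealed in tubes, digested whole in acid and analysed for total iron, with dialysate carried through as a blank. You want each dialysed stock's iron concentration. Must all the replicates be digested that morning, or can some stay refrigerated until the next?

Model answer: The obvious worry is stray iron from reagents, but the blank accounts for that.

A subtler issue is that reactive samples will wait for unequal periods, during which original forms give way to products. Even a normally stable trifluoromethyl group can become a carboxylic acid during weeks of crystallisation. Likewise, millimolar oxyhaemoglobin left overnight without reductant can give false negatives in binding calorimetry, probably through oxidised side chains, which is why that experiment calls for dialysis with 1 mM β-mercaptoethanol.

Such change biases a result only if the measurement distinguishes the original from its products. Oxidation may well occur here, but it cannot add iron to a sealed tube or remove any, and digestion destroys the protein regardless. Dialyse in plain buffer as planned, and digest on either day, with the usual blank in each batch.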